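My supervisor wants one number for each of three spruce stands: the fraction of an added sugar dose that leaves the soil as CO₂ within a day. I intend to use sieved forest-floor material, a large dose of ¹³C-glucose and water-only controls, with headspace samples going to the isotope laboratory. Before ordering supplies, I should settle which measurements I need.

Would I need ¹⁵N too? That matters when native CO₂ stands in for decomposition, because heavy glucose additions push native respiration down and gross nitrogen mineralisation up in such soil. But I am only tracking the sugar's own carbon, which the label identifies directly.

Using atom% ¹³C values, I will multiply total respired carbon by (amended − control)/(glucose − control), then divide by the glucose carbon supplied. That gives the requested fraction for each stand, so I will order supplies for the gas measurements alone.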